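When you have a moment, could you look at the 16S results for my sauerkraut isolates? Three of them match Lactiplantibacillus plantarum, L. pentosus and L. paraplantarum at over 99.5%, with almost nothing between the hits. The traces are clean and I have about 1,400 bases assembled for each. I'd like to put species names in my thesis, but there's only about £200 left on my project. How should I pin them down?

I'd use the recA multiplex PCR from Torriani, Felis and Dellaglio (2001, Applied and Environmental Microbiology), which was designed for exactly these three species. Their 16S genes are nearly identical, so your sequencing is fine and more of it won't help.

The assay uses three species-specific forward primers and one shared reverse, giving 318 bp for L. plantarum, 218 bp for L. pentosus and 107 bp for L. paraplantarum. The primers should cost roughly £25 to £40, and your existing DNA will do. Follow the paper's conditions and run a 2% gel with a 100 bp ladder. Include a known strain if you can borrow one, and a no-template control so that primer dimer isn't mistaken for the smallest band.

If you get multiple bands, restreak and try the primer pairs separately. For anything still unclear, Sanger sequence pheS in both directions and compare it with type strains, allowing about £50 to £80 for all three including primers. That is also the better first choice if you want a tree, and it can flag newer relatives such as L. argentoratensis. Whole genomes would be definitive, but three could swallow your budget.

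In the thesis, write that the isolates were "assigned to the L. plantarum group by 16S sequencing and to species by recA multiplex PCR".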